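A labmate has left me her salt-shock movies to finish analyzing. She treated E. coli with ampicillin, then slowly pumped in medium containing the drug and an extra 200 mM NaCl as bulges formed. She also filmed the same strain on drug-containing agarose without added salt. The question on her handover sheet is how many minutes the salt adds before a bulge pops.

Subtracting the agarose median is the obvious move, but it would count any pumping effect as salt protection. Slow flow can still pluck bulges loose, and loose bulges last because they no longer grow.

Instead I will compare against her exact perfusion protocol, repeated without extra salt. In both arms, bulges that part from their cells go into a competing category, "detached." I will report that proportion, and lifetimes with them included and excluded. Detachment's share of the delay is not established, so I will check whether my longest survivors separated and then stalled.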